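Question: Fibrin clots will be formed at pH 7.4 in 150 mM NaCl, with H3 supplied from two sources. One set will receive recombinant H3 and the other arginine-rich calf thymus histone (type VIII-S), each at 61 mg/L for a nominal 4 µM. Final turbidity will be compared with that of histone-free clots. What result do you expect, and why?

Model answer: The design treats the entire weight of a tissue-derived preparation as one molecule. A quantity that several species share will overstate whichever one it is ascribed to. In plant glycoengineering, for example, loss of binding by a sugar-recognising protein overstates the desired modification, because certain side products also go unrecognised.

Here the counterparts of those side products are the histones that co-purify with H3. The thymus set will receive less than 4 µM H3, together with other proteins that may affect fibrin. A difference could then be mistaken for one between native and recombinant H3, and agreement for proof that the reagents are equivalent.

The shortfall is likely to be large. The available analysis, from one laboratory, shows VIII-S to be predominantly H4 and H2 variants, with H3 minor. There is thus no reason to expect matching clots. Nor can the difference be predicted: VIII-S raises turbidity by varying amounts and can either thicken or thin fibers, for unknown reasons.

Only the recombinant set tests H3. The other should be reported as 61 mg/L mixed core histones, with its lot number. Before quoting an H3 concentration for it, measure the H3 mass fraction by LC-MS/MS, confirm by immunoblot against purified standards, and multiply the nominal 4 µM by that fraction.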